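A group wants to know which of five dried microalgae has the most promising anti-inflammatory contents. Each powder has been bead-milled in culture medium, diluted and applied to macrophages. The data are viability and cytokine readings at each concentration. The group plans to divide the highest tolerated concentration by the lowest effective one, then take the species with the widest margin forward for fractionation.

An algal powder contains both cells and whatever dried onto them from their growth medium, even if the species is freshwater. Milling dissolves that residue, which then survives spinning and filtration.

Suppose each gram carries r grams of residue, and macrophages tolerate residue up to concentration T. Powder concentration C delivers rC, so the tolerated dose cannot exceed T/r, however harmless the algae are. Your margin may therefore reflect harvesting practice. Because r is unknown and varies between powders, no shared factor corrects it. The error can span orders of magnitude.

It follows that you must lower r while the algae can still be pelleted. Gently suspend each powder at 10% w/v in isotonic medium, spin at the lowest effective speed, remove the liquid and repeat. Restore the volume, mill at 4°C and remeasure both concentrations alongside unwashed extract before calculating margins.

This reasoning assumes that cell contents stay inside, so compare protein and pigment in washes and extracts. Salts are only the suspected cause, so also test the washes for toxicity and activity at powder-equivalent doses.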